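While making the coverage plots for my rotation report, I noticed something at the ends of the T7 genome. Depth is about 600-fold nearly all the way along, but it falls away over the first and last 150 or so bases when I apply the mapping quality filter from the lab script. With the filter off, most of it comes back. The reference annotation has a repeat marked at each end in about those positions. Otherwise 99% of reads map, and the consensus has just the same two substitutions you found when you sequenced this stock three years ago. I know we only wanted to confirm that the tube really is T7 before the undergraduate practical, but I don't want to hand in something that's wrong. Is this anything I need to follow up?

No, nothing is wrong, and your tube is T7. Its genome has an identical 160 bp direct repeat at each end. A read lying entirely within that repeat fits both ends equally well, so the aligner gives it a mapping quality at or near zero and the filter removes it. That is why the depth returns with the filter off. A small remaining dip is normal at the ends of a linear reference.

With 99% of reads mapping and the same two substitutions as before, the stock is ready for the practical. To finish the report:

1. Plot filtered and unfiltered depth together, and shade the two repeats.
2. State the reference accession, mapping quality cutoff and two substitutions.
3. Add a caption such as: "Reduced terminal coverage after filtering reflects ambiguous mapping within the 160 bp direct terminal repeats."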